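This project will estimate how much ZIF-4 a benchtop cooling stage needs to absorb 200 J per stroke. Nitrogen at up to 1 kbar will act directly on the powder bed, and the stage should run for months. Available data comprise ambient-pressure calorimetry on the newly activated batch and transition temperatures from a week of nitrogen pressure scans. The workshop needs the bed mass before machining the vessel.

Size the bed from powder that has already been exposed to nitrogen under service conditions. Within hours, the gas can shift the transition by tens of kelvin and deactivate much of the solid, partly as a dense polymorph, even well below reported amorphization limits. Fresh-powder values could undersize the bed roughly tenfold.

We will hold separate portions at working pressure for increasing times, extending beyond a day, until wide ambient-pressure scans stop changing. Diffraction on both sides of the transition will give the active mass fraction, f = 1 − w(dense) − w(untransformed).

The ideal minimum mass will be m = 200 J/[T × ΔS(total)], using the operating temperature and the exposed powder's entropy change per total mass. Isothermal pressure sweeps will check the heat available per stroke. We will also report ΔS(total)/f, but will not size from it, since inactive powder occupies the vessel too. The operating temperature will come from a fit to pressurized points on conditioned powder.

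Evidence on long service is thin, and an early plateau does not rule out further loss. We will therefore remeasure stored, repeatedly cycled powder before releasing dimensions.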